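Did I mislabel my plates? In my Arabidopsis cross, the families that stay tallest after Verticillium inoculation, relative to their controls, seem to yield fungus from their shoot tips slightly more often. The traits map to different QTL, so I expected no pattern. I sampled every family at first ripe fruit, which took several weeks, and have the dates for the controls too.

Stunting and colonisation can both vary with development time, which lets them correlate despite separate QTL. Slow families can lose more height yet carry less fungus, so your labels may be fine.

Correlate control days to maturity with relative height, then with colonisation, and multiply the two coefficients. Two moderate negatives give around +0.3, meaning healthier-looking families tend to be more colonised. If your observed correlation is close to your product, timing could explain it, though that doesn't prove cause. Check the signs, as crosses may differ, and select each trait separately.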